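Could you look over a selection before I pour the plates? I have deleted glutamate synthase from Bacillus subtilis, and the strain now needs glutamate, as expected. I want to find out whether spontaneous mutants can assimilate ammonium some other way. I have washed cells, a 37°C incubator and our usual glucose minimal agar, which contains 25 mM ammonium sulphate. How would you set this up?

Raise the ammonium from the start. Your recipe suits the efficient native pathway, but a substitute such as aspartase running backwards needs several times more, so simply omitting glutamate can leave plates empty even when a bypass is within reach.

Pour glutamate-free glucose agar with 134 mM ammonium sulphate and 74 mM urea. Alongside it, run your usual recipe and each change alone. Spread about 10⁷ washed cells per plate and incubate for at least eight days. If nothing appears, revisit the concentration before plating more cells, and report which levels you tested.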